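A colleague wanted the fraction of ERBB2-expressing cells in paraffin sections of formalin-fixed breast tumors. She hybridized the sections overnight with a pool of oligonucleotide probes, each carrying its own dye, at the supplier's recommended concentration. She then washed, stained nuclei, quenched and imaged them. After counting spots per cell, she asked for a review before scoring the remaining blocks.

Her staining can stay as it is. Reagent excess is a particular concern when paraffin sections undergo overnight hybridization chain reaction, where hairpins at the standard 60 nM can create false spots and 6 nM is worth trying. Her dyes, however, are attached directly to the probes. The overnight step contains no hairpins that could stick or polymerize, so that tenfold dilution does not apply. She should keep the recommended probe concentration, check her threshold against the usual negative control and the images, and score the remaining blocks.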